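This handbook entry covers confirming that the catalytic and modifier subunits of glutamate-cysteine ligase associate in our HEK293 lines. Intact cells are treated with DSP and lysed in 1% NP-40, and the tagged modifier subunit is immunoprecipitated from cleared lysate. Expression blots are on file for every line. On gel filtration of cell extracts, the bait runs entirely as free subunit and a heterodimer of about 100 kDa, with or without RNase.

1. Consider the bait's surroundings. Baits in large RNA-protein assemblies, such as FMRP, can need DSP near 10 µM because standard doses can send them into the pellet. This enzyme forms a small soluble complex, so follow the usual protocol.
2. Treat washed cells with 1 mM DSP in PBS for 30 minutes at room temperature to link the subunits.
3. Add 20 mM Tris, pH 7.5, for 15 minutes to consume leftover reagent.
4. Lyse, clear and immunoprecipitate alongside cells lacking bait to reveal background binding. Blot under reducing conditions to separate the subunits.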